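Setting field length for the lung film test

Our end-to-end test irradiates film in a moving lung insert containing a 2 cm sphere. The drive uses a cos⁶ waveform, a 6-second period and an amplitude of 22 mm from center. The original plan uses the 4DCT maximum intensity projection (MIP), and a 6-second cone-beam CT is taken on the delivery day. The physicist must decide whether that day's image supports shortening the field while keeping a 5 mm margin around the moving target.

1. Work out the required coverage from the programmed motion. For diameter d and amplitude A, the envelope is d + 2A = 64 mm long, and its volume is πd³/6 + πd²A/2 = 18 cc. Check that the MIP approaches this.

2. Do not shorten the field to fit the daily contour. For this sphere, fast scans show the full path up to 10 mm amplitude, but collapse to about 1.2 times the static volume from 15 mm. Expect only about 5 cc near exhale, because other positions appear in too few projections. Fitting the field to it would underdose the sphere during inhalation.

3. Match on the stationary phantom body. Centering on the bright remnant would shift the dose toward exhale.

4. Investigate any apparent reduction with a 60-second scan and the drive's position readout. Use both, since slow-scan recovery is less certain beyond 20 mm amplitude.

5. Add the margins to the verified envelope. With unchanged motion, the planning target remains 74 mm long, and the field must cover it.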